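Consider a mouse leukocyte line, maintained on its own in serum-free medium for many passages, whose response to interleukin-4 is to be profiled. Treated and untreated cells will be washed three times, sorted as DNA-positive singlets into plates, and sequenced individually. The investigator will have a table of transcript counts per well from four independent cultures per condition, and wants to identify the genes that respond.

The usual approach is to filter wells on quality and test expression directly, which in leukocytes fresh from mouse blood can overlook haemoglobin RNA carried into a large minority of wells. These cells, though, have grown alone for many passages. Their flasks contain no red cells to accompany them through the sorter or to release RNA, so no globin adjustment is called for. Remove wells with low depth, few detected genes or high mitochondrial fractions, sum the counts for each culture, and compare treated with untreated cultures in the ordinary way.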